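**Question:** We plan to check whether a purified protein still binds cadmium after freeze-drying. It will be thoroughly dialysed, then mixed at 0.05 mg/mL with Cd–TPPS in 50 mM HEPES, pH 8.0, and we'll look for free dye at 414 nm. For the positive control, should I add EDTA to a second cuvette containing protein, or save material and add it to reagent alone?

**Best answer:** People will warn you about storage additives chelating cadmium, but your dialysis covers that. What matters is whether the control shares the sample's surroundings. Things in a sample can suppress a response, and a control run without them will still pass. DNA extracts from sheep nasal swabs, for instance, can inhibit PCR so badly that animals carrying a mycoplasma test negative until the extract is diluted.

Your potential suppressor is the protein under test. Proteins can hold on to released TPPS and red-shift it until it resembles the 432 nm cadmium complex. With a handsome EDTA peak in buffer and nothing from your sample, you might throw out an active batch.

Take the first option, and also include 0.1% SDS in every cuvette to keep dye and protein apart. Add it after 2 µM TPPS and 6 µM cadmium sulfate have formed their complex. EDTA should then give a 414 nm peak with your protein present. Treat any missing peak without detergent as inconclusive, and repeat it with SDS.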